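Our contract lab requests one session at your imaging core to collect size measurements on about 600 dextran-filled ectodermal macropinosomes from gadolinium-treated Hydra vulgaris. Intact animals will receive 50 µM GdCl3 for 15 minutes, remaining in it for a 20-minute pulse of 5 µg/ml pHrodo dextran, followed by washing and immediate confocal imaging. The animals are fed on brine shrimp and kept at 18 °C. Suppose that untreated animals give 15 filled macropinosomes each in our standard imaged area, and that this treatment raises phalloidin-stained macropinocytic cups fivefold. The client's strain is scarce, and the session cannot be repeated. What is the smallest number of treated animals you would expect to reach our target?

The inviting calculation is that five times 15 gives 75 macropinosomes per animal, so eight animals supply 600. To see whether that holds, follow the dextran. It enters an open cup, the cup must seal, the vesicle must acidify enough for pHrodo to brighten, and it must still be distinct when you image it. Dextran in a cup that never closes leaves with the wash.

Phalloidin counts something earlier, namely the actin cups present at one instant. That number depends both on how often cups form and on how long each lasts. Five times as many could mean faster formation, but it could equally mean that cups linger five times longer, which would deliver no extra vesicles. Gadolinium blocks stretch-activated channels and interferes with calcium entry and membrane behaviour, so it could plausibly encourage cups while slowing their closure. It also remains present throughout the pulse, so there is no recovery period in which stalled cups can finish while surrounded by dye.

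Other losses are less worrying. The youngest vesicles may be dim at immediate imaging, but that also applies to the untreated count under the same protocol. The low dextran concentration, feeding and temperature are likewise already reflected in that baseline. Glowing food remains lie in the endoderm, which confocal sectioning can separate from the ectoderm.

The only number that measures what you need is therefore 15 filled vesicles per animal. Dividing 600 by 15 gives 40. Treatment might raise that yield somewhat, or even lower it, but the cup count cannot tell us by how much, and an unrepeatable session should not depend on an assumed gain.

Plan on 40 treated animals, expecting about 15 filled macropinosomes each. I am fairly sure eight would fall short, but only moderately sure of 40, since impaired cup closure is a risk. Treat them in staggered batches and stop at 600, which keeps imaging prompt and spares any animals you do not need.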